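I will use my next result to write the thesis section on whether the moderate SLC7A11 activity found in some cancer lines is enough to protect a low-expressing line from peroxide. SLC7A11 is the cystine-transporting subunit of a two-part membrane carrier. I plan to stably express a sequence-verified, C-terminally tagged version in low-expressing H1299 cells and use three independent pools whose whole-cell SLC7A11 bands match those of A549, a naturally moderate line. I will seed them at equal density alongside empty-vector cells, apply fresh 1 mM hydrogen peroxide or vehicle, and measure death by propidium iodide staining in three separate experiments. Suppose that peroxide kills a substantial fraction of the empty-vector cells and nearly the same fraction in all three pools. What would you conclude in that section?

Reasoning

Similar death in all three pools would make an integration-site accident unlikely, since each pool averages over many insertions, and sequence verification excludes a mutated construct. Peroxide exposure depends on cell number because cells consume it, but equal seeding and fresh solutions cover that. We might also worry that 1 mM overwhelms any defence, yet if a fair share of the control cells survive, there is room for protection to show.

The weaker link is between matching bands and matching activity. SLC7A11 imports cystine only at the plasma membrane, which it reaches paired with SLC3A2. A whole-cell blot also counts protein that is unpaired or held inside the cell. We are raising one subunit and relying on H1299 to provide the other, which it also needs for carriers such as LAT1. There may be plenty, and the C-terminal tag may be harmless, but neither has been established in these pools.

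Modest shortfalls would matter because we deliberately chose pools with no excess protein. If, for illustration, surface delivery and transport per molecule were each seventy percent of those in A549, the added protein would give about half the intended activity. That could leave cystine supply, and hence glutathione synthesis, too near the H1299 baseline to change survival. All three pools share the construct and host, so they would agree whether moderate activity fails to protect or was never reached. This is a real risk, though we cannot say which explanation is likelier.

For the thesis, we could confidently write that tagged SLC7A11, at A549-like total abundance, gave no detectable protection against 1 mM peroxide in H1299. We could not yet write that moderate activity is insufficient. Before making that claim, we should measure erastin-sensitive cystine uptake in the pools, empty-vector cells and A549 side by side. If the pools clearly exceed the controls and match A549, the negative conclusion holds for this dose. If they fall short, the section's question remains untested.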